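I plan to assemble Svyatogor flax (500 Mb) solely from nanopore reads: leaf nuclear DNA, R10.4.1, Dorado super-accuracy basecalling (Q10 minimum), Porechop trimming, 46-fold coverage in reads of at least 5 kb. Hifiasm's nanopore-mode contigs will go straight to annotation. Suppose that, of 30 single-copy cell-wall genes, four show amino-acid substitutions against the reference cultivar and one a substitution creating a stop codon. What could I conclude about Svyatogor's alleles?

Let's follow the DNA and ask where a false substitution could enter. Nuclear isolation and cleanup can carry over flax polysaccharides and phenolics, which mainly cost us yield. Shearing and oxidation damage individual molecules at scattered positions, so the other reads outvote them. There is no PCR to propagate an early mistake. Porechop removes adapters and splits chimeras without rewriting bases, and the quality and length filters just discard reads.

What native DNA does keep is its methylation, which alters the pore current. Could that, or an awkward sequence context, make many reads share an error that survives without polishing? It could, so we need a size. Thirty genes give us roughly 50 kb of coding sequence, and five false substitutions would require about one per 10 kb. With R10.4.1, super-accuracy calls, 46-fold coverage and hifiasm's correction, we would roughly expect one error per 30 to 300 kb, mostly homopolymer indels and disproportionately outside coding sequence. Q10 is only the floor for individual reads. We therefore expect well under one false coding substitution, whereas a handful of real differences between cultivars is ordinary.

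Could we be comparing the wrong copies, given flax's ancient genome duplication? These genes are single-copy, long reads anchor them in their flanking sequence, and a paralogue would usually differ at many positions. Flax also self-pollinates, so haplotype mixing should be minor.

We can conclude that Svyatogor very probably carries four missense alleles and one premature-stop allele relative to the reference sequence, with no extra polishing needed. Before building on the stop, we can glance at the existing reads on both strands and confirm that it lies in a real exon. It is a candidate loss-of-function allele, depending on how much protein it removes, but sequence alone does not establish a cell-wall effect for any of the five.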